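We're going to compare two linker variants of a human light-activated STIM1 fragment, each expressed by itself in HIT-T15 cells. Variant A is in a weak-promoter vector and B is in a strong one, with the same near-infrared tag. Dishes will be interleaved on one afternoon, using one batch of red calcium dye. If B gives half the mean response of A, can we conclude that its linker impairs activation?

Day-to-day variation would be the standard objection, but interleaving the dishes in one session deals with it.

What catches my eye is that the variants will be present in different amounts while drawing on the same native pool of a partner. Under those conditions, output reflects how well the amounts are matched as well as how good each molecule is. You can't assume that the more abundant version has the advantage.

Both variants rely on the cells' Orai, and B will presumably be the more abundant. It would be tempting to say that B did worse despite higher expression, when it might have done worse because of it. You could discard an equally good linker, or a better one.

With the actuator alone, HIT-T15 responses shrink as expression climbs, although the tool works in virtually every expressing HEK293T cell. Co-expressing the matching channel largely removes this dependence, so the explanation probably lies in the balance between the two. Your supposed result therefore wouldn't separate linker from dose.

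Put both variants behind the same promoter and sample all positive cells, whether or not they respond. Measure (F − F0)/F0 at a fixed time, starting near 100 seconds, and compare the variants at equal tag brightness. Compare resting calcium in the same way, because a leaky variant can look weak after normalization. Then repeat with human Orai1 on each transcript. Blame the linker only if B still falls short at matched expression.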